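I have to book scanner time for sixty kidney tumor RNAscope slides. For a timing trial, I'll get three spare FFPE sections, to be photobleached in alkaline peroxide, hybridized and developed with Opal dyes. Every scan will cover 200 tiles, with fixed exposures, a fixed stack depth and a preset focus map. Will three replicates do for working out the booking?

Bleaching ahead of the probes looks like a detour around damage that has only been assumed. Signals often persist because so little has to remain intact. Even spiders shelved for years in strong ethanol can provide sequenceable RNA, probably because drying slows its breakdown.

In RNAscope, the amplification trees withstand bleaching after AMP3 and before HRP, while the early bleach costs spots, probably through RNA damage. These spares may well be undercounted. But that could mislead me only if my answer depended on their spots.

It doesn't. Tiles, exposures, depth and focus are all set beforehand, so even a blank section would take just as long. I'll accept the three as planned, time them including loading, multiply the mean by sixty and add my usual margin.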